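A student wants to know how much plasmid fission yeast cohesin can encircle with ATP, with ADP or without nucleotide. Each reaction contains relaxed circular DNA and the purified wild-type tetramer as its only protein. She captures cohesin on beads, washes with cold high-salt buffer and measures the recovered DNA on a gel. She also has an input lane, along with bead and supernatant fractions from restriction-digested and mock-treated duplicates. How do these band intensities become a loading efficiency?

These reactions contain no loader, which determines what can contribute to each band. Write the DNA recovered after cold washing as

R = L + G + B,

where L is loaded DNA, G is DNA held in the gripping intermediate, and B is background.

G arises when nucleotide-bound cohesin and its loader enclose DNA in a channel between the loader and Smc3. It accumulates when hydrolysis is blocked. Because this enclosure retains circles in cold salt and releases linear DNA, it mimics L, and removing it takes a long warm incubation in high salt, such as 60 minutes at 32°C.

Without the loader, that channel cannot form. Thus G = 0, and the cold washes are sufficient. Taking the no-nucleotide recovery, R₀, as the baseline gives

nucleotide-dependent loading = (R − R₀) / I,

where I is the input signal scaled to the whole reaction.

The student should calculate this separately for ATP and ADP. She can call the binding topological if digestion moves DNA into the supernatant while mock treatment leaves it on the beads.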